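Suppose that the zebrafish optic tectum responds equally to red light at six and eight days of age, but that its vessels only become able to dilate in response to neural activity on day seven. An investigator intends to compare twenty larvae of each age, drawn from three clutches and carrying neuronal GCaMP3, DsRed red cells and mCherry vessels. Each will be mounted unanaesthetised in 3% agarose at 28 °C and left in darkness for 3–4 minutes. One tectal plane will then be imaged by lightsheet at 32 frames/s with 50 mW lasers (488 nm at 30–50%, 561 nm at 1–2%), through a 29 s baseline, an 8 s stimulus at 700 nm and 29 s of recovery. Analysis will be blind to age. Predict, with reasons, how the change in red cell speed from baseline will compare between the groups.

Red cell speed should rise after the red stimulus in the eight-day larvae and then drift back towards baseline, while the six-day larvae should show little or no change.

The tectum responds equally at both ages, so the vessels receive the same neural drive. Only the older vessels can answer it by dilating, which lowers local resistance and speeds flow, probably with a lag of a few seconds. Expressing each larva's speed as a change from its own baseline also allows for age differences in resting flow.

Larvae can see 488 nm light, so the imaging laser could itself excite the tectum and affect flow. To mimic a response, however, its effect would have to coincide with the red stimulus. The laser runs at the same setting through all three periods, so any steady effect is already in the baseline, and any startle at switch-on comes 29 s before the stimulus. A lingering startle would, if anything, raise the baseline and slightly shrink the measured rise. The increase should still be clearly greater at eight days.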